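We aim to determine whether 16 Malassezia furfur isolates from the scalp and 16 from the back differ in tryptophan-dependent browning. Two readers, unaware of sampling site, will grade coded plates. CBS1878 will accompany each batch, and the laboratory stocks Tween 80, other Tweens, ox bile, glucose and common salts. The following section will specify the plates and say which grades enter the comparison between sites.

Only grades from minimal agar will be analysed. Tween 80 agar is excluded because it can understate an isolate's ability: CBS14141 appears weak on it at up to 0.5 mg/ml tryptophan but shows dose-dependent browning on minimal agar. Since CBS1878 browns on both, a successful batch control would not detect such errors.

Each litre will contain 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Ammonium will be omitted, as it reduces pigment relative to growth in liquid minimal medium.

Isolates will be incubated at 30 °C with 0.1, 0.25 and 0.5 mg/ml L-tryptophan and without it. Readers will grade colony and agar browning on days 4 and 8, always beside the isolate's unsupplemented plate. A pale isolate with only a Tween 80 record will count as unclassified.

Because colour is not established as a ranking of indole output, the outcome will be reported as pigmentation. We will compare scalp and back grades at matching doses and days.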